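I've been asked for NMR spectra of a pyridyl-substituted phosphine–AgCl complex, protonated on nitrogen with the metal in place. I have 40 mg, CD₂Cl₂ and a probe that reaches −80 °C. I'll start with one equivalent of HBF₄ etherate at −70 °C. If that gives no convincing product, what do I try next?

Insufficient acidity is an unlikely culprit, since HBF₄ easily protonates pyridines. More troubling is that I need an easily exchanged metal to stay put when it could leave as a solid. Precipitation keeps removing one product, so even slight dissociation can run to completion. Here AgCl would drop out, and my spectra would show protonated ligand alone. I might then abandon a perfectly accessible target.

With a bulky dimethylaminophenyl phosphine, triflic acid gives phosphonium salt and AgCl even cold, and HBF₄, though untested, probably does too. HCl preserves the bond, apparently because the extra chloride makes a soluble P–AgCl₂⁻ zwitterion. For my pyridine this is only a lead, so I must check.

I'll add one equivalent of 4 M HCl in dioxane, 0.25 µL per µmol, over dry ice, and start acquiring at −70 °C. The aniline complex shows Ag–P coupling at −60 to −50 °C and decomposes above that, but mine needs its own window. I'll warm in small steps, looking for an N–H signal together with a ³¹P doublet that survives proton decoupling.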